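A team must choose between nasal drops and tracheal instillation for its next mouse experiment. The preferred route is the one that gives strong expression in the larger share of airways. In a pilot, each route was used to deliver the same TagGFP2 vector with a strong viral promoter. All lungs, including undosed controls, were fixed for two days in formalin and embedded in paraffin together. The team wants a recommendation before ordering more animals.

Work backward from the decision. Each mouse contributes a coverage value,

C = airways containing strongly expressing cells / airways examined.

The numerator depends on recognizing those cells. Each began with a large store of fluorescent protein, of which fixation and embedding left some unknown share working. Its brightness above background is proportional to the starting amount multiplied by that share. A heavy loss can therefore hide weak cells while leaving the strongest obvious, and the strongest are the ones that C requires.

It follows that C may be measurable after about an hour of slide work. Assuming total loss commits the team to two days of immunostaining, including a heating step that may eliminate the surviving fluorescence. Begin with direct imaging instead.

1. Take 5 μm sections at matched levels from every lung, retaining adjacent sections.
2. Heat at roughly 60°C until the paraffin just liquefies, then remove it with two xylene washes of 3 minutes each.
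3. Allow about 3 minutes each in 95% ethanol, 75% ethanol and distilled water.
4. Mount immediately in aqueous antifade with DAPI.
5. Choose airways in the DAPI channel, so that reporter brightness cannot bias selection. Promptly capture FITC images at one exposure, set just below saturation in the brightest cells.
6. Count an airway when it contains cell-shaped signal clearly above undosed airways. Disregard objects that fluoresce in red as well.
7. Calculate C per mouse and compare routes, treating mice as the replicates.

This reasoning assumes that enough fluorescence survives. Support for that is qualitative, and outcomes differ among labs even for abundant reporters. Before committing to a route, immunostain adjacent sections from a known expressing lung in each group. Agreement in distribution supports the ranking. If many more airways stain, direct imaging is undercounting, and the comparison should use stained sections throughout. Do the same if native signal is absent or ambiguous, or if dim cells would affect the choice.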